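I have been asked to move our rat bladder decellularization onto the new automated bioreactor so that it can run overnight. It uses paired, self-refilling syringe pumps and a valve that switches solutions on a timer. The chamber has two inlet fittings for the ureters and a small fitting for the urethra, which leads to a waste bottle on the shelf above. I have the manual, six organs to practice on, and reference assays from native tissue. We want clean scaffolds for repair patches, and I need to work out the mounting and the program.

The plumbing worries me more than the program. These pumps will keep pushing whatever the resistance, and a narrow urethra followed by an uphill tube will keep the bladder inflated all night. That sounds good for penetration, but I should expect a thinner wall, a loss of at least half the collagen and glycosaminoglycans, and two to three times the DNA that free drainage would leave.

So I will cut away the apex and leave the urethral fitting unused. The opening must hang clear of the liquid in a vented chamber, with a wide drain running down to a bottle on the floor. Otherwise the chamber could put the backpressure right back.

Each organ, with both ureters attached, gets at least 24 hours at −80°C and a room-temperature thaw. Then I make the cut and mount the ureters on 26-gauge needles. I will program 3 ml/min, with 6 hours of 1% Triton X-100, 1 hour of deionized water, 2 hours of 1% SDS, and 24 hours of deionized water. I will watch the first detergent run myself, and free or extend the opening if anything swells or pools.

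Support for these settings is narrow and does not cover other flow rates, so this machine needs its own pilot. I will compare DNA, collagen, glycosaminoglycans, DAPI sections and wall thickness with native tissue, looking for absent nuclear material and an otherwise near-native wall. If it comes out thin with nuclei remaining, I inspect the drainage before touching the timer. After that I can settle on the briefest SDS step that clears nuclei.

I will also dry some pieces, since dry content equals wet content divided by (1 − water fraction). DNA above 50 ng/mg dry would call for a nuclease step. Nobody seeds a patch until an extract passes a cytotoxicity test. Gentle cyclic filling might work too, but I would have to validate it separately.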